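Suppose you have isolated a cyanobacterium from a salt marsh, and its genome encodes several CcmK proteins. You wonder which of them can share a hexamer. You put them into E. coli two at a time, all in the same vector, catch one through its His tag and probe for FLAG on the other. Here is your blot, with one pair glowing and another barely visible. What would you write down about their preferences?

Write nothing yet, because moving a tag could brighten that faint lane. In Synechocystis, CcmK4 tagged at its C-terminus apparently gets cleaved, and same-end tags understate its association with CcmK3. There, you put His on CcmK4's N-terminus and FLAG on CcmK3's C-terminus. That is a qualitative lesson, and your organism may differ. So, for each pair, co-express all four combinations of ends. Add His-tagged bait with FLAG-tagged bait to see what good mixing looks like. Keep the arrangement with plentiful, intact bait and the strongest partner band, and only then build on it.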